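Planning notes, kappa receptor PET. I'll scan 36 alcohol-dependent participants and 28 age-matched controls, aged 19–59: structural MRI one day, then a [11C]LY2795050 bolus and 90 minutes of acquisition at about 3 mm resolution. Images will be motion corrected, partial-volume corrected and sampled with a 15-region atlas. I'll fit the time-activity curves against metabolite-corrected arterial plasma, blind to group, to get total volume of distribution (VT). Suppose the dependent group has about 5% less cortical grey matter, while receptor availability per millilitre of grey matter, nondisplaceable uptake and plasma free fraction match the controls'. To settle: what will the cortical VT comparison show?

I start with what VT contains: specific binding plus nondisplaceable uptake, relative to parent tracer in plasma. Receptor availability per millilitre of grey matter, nondisplaceable uptake and free fraction all match, so the true grey-matter VT matches too. Any systematic difference would have to come from measurement.

The obvious candidate is the smaller cortex. Cortex is only about as thick as my 3 mm resolution, so its signal spreads into cerebrospinal fluid and white matter. A thinner ribbon loses proportionally more, and that error would not cancel between groups. Uncorrected, 5% less grey matter might lower VT by roughly 1–3%. But I am correcting for partial volume, with each person's MRI supplying the anatomy, and VT is a concentration ratio, so having less tissue does not itself lower it. Imperfect segmentation or registration could leave a bias in either direction, but I would roughly expect 1% or less. With between-person variation of perhaps 10–15%, the standard error of my group difference is around 3–4%. The correction would have to fail by more than the whole original bias to produce a convincing effect.

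What about the plasma side of the ratio? Alcohol dependence can change liver function, so the groups may clear the tracer differently. That would matter if I used a shared input curve or normalized to injected dose. Here, each person's metabolite-corrected arterial curve captures their own exposure, and protein binding matches. Any difference in cerebral blood flow changes uptake and washout together, leaving a properly fitted VT essentially unchanged.

I therefore expect cortical VT to be about the same in both groups, with a ratio near 1.0 apart from sampling noise. The 5% grey-matter deficit belongs in the MRI results and should not appear as a meaningful loss of kappa receptor availability in the corrected PET data.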